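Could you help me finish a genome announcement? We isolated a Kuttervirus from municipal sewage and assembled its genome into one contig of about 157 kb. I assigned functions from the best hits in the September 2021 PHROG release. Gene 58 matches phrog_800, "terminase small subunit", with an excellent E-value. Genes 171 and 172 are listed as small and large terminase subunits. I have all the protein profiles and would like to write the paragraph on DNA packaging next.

Leave gene 58 out of that paragraph for now. A phage normally has one small terminase, and gene 171, beside the large subunit, is the better candidate. An E-value measures resemblance to a family and cannot tell you whether the family was named correctly.

The phrog_800 label is probably wrong. In Kuttervirus, this gene lies far from the terminase pair, among nucleotide metabolism genes, and its protein matches deoxynucleoside kinase structures. Check that yours does too.

Search all your profiles against pdb70, including those with confident names. Consider hits with probability above 80% and E-value below 1e-3, and make sure they cover more than one small domain. Then look after gene 58 for thymidylate synthase, deoxynucleoside monophosphate kinase and nucleoside triphosphate pyrophosphohydrolase, and see whether relatives share the arrangement.

If structure and neighbors agree, write "putative deoxynucleoside kinase" and move it to your paragraph on DNA precursors. Record the old label, release and evidence, noting that activity and substrate are inferred. If they conflict or reveal nothing, call the function uncertain.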